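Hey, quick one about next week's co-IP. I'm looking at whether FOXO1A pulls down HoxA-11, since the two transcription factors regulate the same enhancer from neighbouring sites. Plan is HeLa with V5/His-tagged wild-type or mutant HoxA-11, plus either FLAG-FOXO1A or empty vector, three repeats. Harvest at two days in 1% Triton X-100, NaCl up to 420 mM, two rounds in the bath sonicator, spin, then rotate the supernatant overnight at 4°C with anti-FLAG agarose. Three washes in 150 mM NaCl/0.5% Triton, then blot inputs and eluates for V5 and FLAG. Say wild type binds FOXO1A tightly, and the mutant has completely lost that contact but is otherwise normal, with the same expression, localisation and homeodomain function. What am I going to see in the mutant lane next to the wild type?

Your mutant still binds DNA, and you're sonicating without a nuclease, so I'd ask whether DNA fragments could tether it to FOXO1A. That requires both proteins to hold the same fragment during capture. But you're capturing in 420 mM NaCl, the salt used to extract transcription factors from chromatin, which greatly weakens nonspecific DNA binding. Most unbound DNA and HoxA-11 then leave with the supernatant before the salt drops for the washes. The shared enhancer adds only a few copies per cell, far too few to carry a visible share of overexpressed protein. Provided you keep the lysate at that salt overnight, bridging is unlikely to make the mutant resemble wild type.

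So expect a clear V5 band in the wild-type eluate, assuming the tight contact tolerates that salt, and a faint or absent band for the mutant, close to its empty-vector control. V5 inputs should match, and both FOXO1A eluates should contain similar amounts of FLAG signal. That pattern across your three repeats would support loss of the contact.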